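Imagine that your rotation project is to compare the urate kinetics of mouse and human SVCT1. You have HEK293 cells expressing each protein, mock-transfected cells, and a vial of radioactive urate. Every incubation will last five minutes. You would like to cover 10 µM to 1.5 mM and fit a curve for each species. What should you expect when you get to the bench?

Expect trouble dissolving the top doses in neutral buffer. Going to pH 10 solves that, and most of you will object that urate starts forming a dianion and the cells will suffer. Yet in this short assay, both proteins can carry tracer at roughly their pH 7.4 rate. We don't know why.

So spend a plate or two finding out in your own hands. Offer 10 µM urate at each pH, with the same sodium, and take away the mock counts. Make sure that the pH stays put and the cells stay whole.

If all is well, use Krebs–Ringer with 20 mM CAPS at pH 10 for your whole range. Check that uptake rises linearly with time, and fit rate against concentration with v = Vmax × S/(Km + S). Expect wide uncertainty for the human protein, which gets only about halfway to Vmax.

Are those physiological constants? Tracer can't tell you, because it sees only Vmax/Km. Call them pH 10 constants. If physiological affinity matters, compare the buffers again near 500 µM, and if they disagree, don't apply your Km to the body.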